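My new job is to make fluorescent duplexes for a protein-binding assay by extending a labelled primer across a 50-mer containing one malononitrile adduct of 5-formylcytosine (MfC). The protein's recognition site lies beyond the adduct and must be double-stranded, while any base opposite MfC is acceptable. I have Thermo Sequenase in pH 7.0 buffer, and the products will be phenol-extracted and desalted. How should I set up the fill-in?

Leftover polymerase could confuse a binding assay, but the extraction will remove it. What I need to think about is the position where the enzyme has a choice. Even if I don't care which alternative ends up in the product, the choice can govern whether the product gets finished. If one route leads to a sluggish intermediate, everything that I feed into it is held up.

My instinct would be to treat MfC as T and be generous with dATP. Yet at pH 7.0 Thermo Sequenase inserts either A or G there, and it is known to pause after A. Those strands would leave the recognition site single-stranded. Desalting wouldn't remove them, and they would still fluoresce, so I could mistake unfinished DNA for poor binding.

So I'll steer the enzyme towards G, using 37.5 µM dATP and 150 µM dGTP, with dCTP and dTTP at 75 µM each. A 10 µL pilot will contain 3 pmol primer, 4 pmol template and 2 U enzyme, held at 60 °C for two hours. I'll compare stalled and full-length strands on a denaturing gel before making more, since the pause may not vanish entirely. If much remains short, I'll take the dATP:dGTP ratio down in steps, stopping before a shortage of dATP produces new bands elsewhere.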